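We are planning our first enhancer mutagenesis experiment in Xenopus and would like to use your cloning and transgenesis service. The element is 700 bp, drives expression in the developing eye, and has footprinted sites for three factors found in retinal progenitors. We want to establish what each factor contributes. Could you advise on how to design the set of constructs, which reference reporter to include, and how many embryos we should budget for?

I'd build nine constructs: wild type, three single-factor mutants, the three doubles, the triple and a promoter-only control. The combinations matter because redundancy can hide a factor's contribution, and because an apparent activator may work by blocking a repressor whose sites do little when mutated alone. So make the doubles even if a single mutant is already blank. Use the same minimal promoter and GFP throughout. Mutate every site for a given factor with a few core substitutions, preserving spacing and checking that you haven't created new motifs or damaged overlapping ones. Confirm informative mutants with a second, unrelated substitution.

For the reference, use muscle-specific cardiac actin driving mCherry on the same plasmid, separated by an insulator. This identifies transgenic embryos even when the enhancer is dead. Avoid the usual crystallin marker, since lens fluorescence would interfere with scoring. If you expect subtle effects, the wild-type enhancer driving mCherry is a better quantitative reference because it reports in the same cells, though you must check for cross-activation.

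I'd use I-SceI transgenesis and score founders, starting with a pilot of wild type and promoter only to establish yield and timing. Aim for 30 to 50 healthy, marker-positive embryos per construct across three clutches. Assuming 10 to 20 percent are usable, budget about 100 injections per construct per clutch, or 2,700 overall, plus extra wild type for every injection day. REMI in X. laevis gives less mosaicism but lower survival, while stable lines are better for small differences if you can wait for breeding.

Score blind at about stages 28, 35 and 41, recording the fraction with eye expression, its intensity and any ectopic signal. Eye pigment hides fluorescence, so use albinos or PTU, and section a subset to identify the cells. In situ hybridization for GFP gives better timing because the protein outlasts the progenitor state.

Finally, compare each double with its singles before assigning roles. If mutating B sites restores expression to a blank A mutant but gives no increase on its own, the A sites probably counter repression through B. Without rescue, A remains a plausible activator. To assign a site's role to a factor, knock it down and check that the wild-type reporter responds while the corresponding mutant does not. To get started, send us the sequence, footprint coordinates, factor names and your Xenopus species.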